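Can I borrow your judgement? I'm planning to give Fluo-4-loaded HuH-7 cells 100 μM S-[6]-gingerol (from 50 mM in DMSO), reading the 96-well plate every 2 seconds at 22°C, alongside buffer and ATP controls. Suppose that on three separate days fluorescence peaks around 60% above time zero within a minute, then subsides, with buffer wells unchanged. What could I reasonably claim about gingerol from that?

Fluo-4 brightens as it binds calcium, and flat buffer wells argue against an addition artefact or drift. Your buffer lacks DMSO, so could the solvent be responsible? A 500-fold dilution leaves 0.2%, whereas disturbing membranes enough to raise calcium generally takes percent levels. That makes it an unlikely source of a repeatable 60% rise, and matching the DMSO in your buffer wells would document this. A peak that subsides also fits a regulated response better than sustained leakage. You could reasonably claim that 100 μM S-[6]-gingerol causes a rapid, transient rise in intracellular calcium in HuH-7 cells at 22°C, seen as a roughly 60% increase in fluorescence.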